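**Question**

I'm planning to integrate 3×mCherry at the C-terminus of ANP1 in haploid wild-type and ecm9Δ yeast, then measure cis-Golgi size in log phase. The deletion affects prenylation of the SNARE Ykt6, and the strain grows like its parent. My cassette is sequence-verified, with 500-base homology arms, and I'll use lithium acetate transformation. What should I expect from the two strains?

**Best answer**

Most people would worry about targeting, but verified arms that long are ample in yeast.

Look instead at the large addition to a protein with a job to do. Extra material can block contacts that the protein needs. Some light-driven ion pumps, for instance, lose their current in frog eggs when tagged directly at the tail, possibly through obstruction or poor delivery to the surface.

Anp1's job is adding mannose to wall proteins. The tag probably impairs that a little, which wild type absorbs but a cell with faulty trafficking may not. Expect a wild-type strain and quite possibly no mutant one, though lethality hasn't been formally shown. Any survivor could give deceptively small, dim puncta, because Anp1 is also depleted from this mutant's Golgi.

Mnn9 has both problems too, and normal growth protects against neither. Pick a marker outside the impaired pathway that the mutant already accepts: Yol107w with C-terminal 3×EGFP. Transform both strains together, including SEC7 as a control locus. Verify overlap with Anp1 in wild type, and compare total and punctate fluorescence before measuring sizes. If you need red, check that fusion's brightness and tolerability first.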